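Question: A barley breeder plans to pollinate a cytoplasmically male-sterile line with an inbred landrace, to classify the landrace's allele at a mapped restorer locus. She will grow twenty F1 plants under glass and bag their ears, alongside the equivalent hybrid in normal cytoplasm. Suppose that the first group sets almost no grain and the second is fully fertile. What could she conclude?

Model answer: The design uses the performance of a whole hybrid to grade one gene. Since the rest of the parental genome arrives with that gene, a missing trait could reflect either an inactive allele or an active one whose effect is hidden in that cross.

Her two groups differ in cytoplasm, so she can conclude that the cytoplasm is involved and that this particular hybrid is poorly restored. Nothing isolates the restorer locus, and calling the allele nonrestoring might discard a useful one.

Wheat gives grounds for caution. In Aegilops kotschyi cytoplasm, a nearly sterile F1 does not establish that Rf(multi) is weak or absent, even with fertile controls. First-backcross plants with the same single dose can set the normal 2 or so seeds per spikelet. The cause is unknown and the evidence narrow, so for barley this is only a suspicion.

To test it, she should pollinate the F1 with the maintainer, select progeny carrying the landrace allele by markers, and compare their bagged seed set with that of their noncarrier sibs and a known restorer heterozygote. Recovery confined to carriers would indicate a functional allele. Continued sterility should be confirmed in further backcrosses and with a second tester before she calls it nonrestoring.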